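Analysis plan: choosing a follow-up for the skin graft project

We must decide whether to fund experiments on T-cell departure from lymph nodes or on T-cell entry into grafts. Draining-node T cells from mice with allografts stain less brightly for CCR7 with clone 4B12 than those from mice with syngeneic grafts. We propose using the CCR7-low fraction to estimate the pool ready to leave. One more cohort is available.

Staining with 4B12 reflects both receptor abundance and occupancy, because bound CCL19 hinders the antibody. Cells receiving a retention signal could thus be counted as leaving.

Before allocating funds, we will stain mock-washed and acid-washed aliquots from every mouse, using ice-cold 0.2 M acetic acid with 0.5 M NaCl for 15–60 seconds, immediate neutralization and two washes. Recovery to washed control levels would undermine our estimate, although establishing retention requires node and graft counts or egress measurements.

Because evidence is mixed, we will first check dimming and undamaged recovery in cells loaded with CCL19 on ice.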